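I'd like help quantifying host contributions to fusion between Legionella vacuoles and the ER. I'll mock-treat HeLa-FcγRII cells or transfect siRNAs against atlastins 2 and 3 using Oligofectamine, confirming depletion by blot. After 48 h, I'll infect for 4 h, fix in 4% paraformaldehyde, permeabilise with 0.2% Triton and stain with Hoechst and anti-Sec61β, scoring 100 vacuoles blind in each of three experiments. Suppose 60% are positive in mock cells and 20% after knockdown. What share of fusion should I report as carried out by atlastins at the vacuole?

The tempting calculation is (60 − 20)/60, or 67%, but assigning that to fusion at the vacuole depends on what else your treatments do.

The siRNAs matter most. Atlastins 2 and 3 are the main atlastins in HeLa cells, and they maintain the ER network by fusing its tubules. Depleting both over 48 hours is expected to leave long, poorly branched tubules before any bacteria arrive. Vacuoles then encounter a different ER, with altered opportunities for contact and membrane delivery. That could plausibly explain much of your drop even if atlastins never acted at the vacuole, and the blot cannot distinguish the two explanations.

The staining adds a second problem. Paraformaldehyde fixes closely attached ER in place, and Triton gives the antibody access to Sec61β whether it is in the vacuole membrane or in ER beside it. Legionella vacuoles become wrapped in ER within tens of nanometres, well below ordinary optical resolution, while Hoechst marks only DNA. Unfused ER could therefore account for many or all of your positives.

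Oligofectamine and RNA duplexes can also stress cells or alter uptake. Scoring per vacuole largely allows for uptake, provided you exclude extracellular bacteria, and I doubt transfection stress alone would give a threefold fall. A non-targeting siRNA would cover it.

You can't report any share of fusion as carried out by atlastins at the vacuole from this experiment. Report that their depletion reduced Sec61β-positive vacuoles from 60% to 20% at four hours, a 67% relative reduction in ER association. To test a local role, you would need acute atlastin inhibition, ideally confined to the vacuole, with the wider ER shown to be intact. Pair that with a true fusion readout, such as delivery of an ER luminal reporter into the vacuole lumen, confirmed by electron microscopy.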